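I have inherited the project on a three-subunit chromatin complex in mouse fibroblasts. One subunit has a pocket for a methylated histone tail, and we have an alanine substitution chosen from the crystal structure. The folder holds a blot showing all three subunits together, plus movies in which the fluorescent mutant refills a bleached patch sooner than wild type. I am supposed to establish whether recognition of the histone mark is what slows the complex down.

My first concern is what else this substitution breaks. Even tripling mass slows free diffusion only about 1.4-fold, so mobility mostly reflects contacts with slow partners. Our assembly blot does not test those.

Influenza polymerase shows the danger. Its PB2 cap-pocket mutant F363A forms trimers, yet loses most RNA polymerase II association and moves about four times faster. F404A keeps that association and normal speed, but labs disagree on whether its cap-dependent activity is impaired. I therefore need evidence for both what is lost and what is kept.

1. I will measure methylated-peptide binding and a function that depends on it, using our own construct beside wild type. If affordable, I will add an independent pocket mutant.
2. I will purify the complexes through an unmutated subunit and blot for the other subunits and known endogenous chromatin-bound partners. Partner signal per recovered complex, across replicates, decides which mutant I use. Partner fragments could miss contacts.
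3. I will put GFP on that unmutated subunit and compare wild type, mutant and, if one is stable, a partial complex as a possible fast reference.
4. I will start by bleaching about 1.4 µm² and imaging every 0.4 seconds for 30 seconds, in about 30 cells over three transfections. These settings may need adjusting for our complex.
5. I will calculate (spot − background)/(reference − background) and divide by its prebleach mean. For a uniform circular spot, apparent diffusion is about 0.22w²/t½, with radius w and half-recovery time t½. Unusually fast cells may lack a subunit, so I will plot every cell.

If a verified binding-dead mutant moves normally, the mark probably contributes little to overall mobility, although a small active fraction could escape notice. If two verified mutants disagree, I will suspect a second defect in the one that changed.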